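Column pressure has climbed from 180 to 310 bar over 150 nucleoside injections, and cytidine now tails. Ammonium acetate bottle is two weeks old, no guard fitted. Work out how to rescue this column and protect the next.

The likeliest cause is digest protein and particles fouling the inlet, followed by microbial growth in the old buffer. An inlet void is less likely.

1. Replace the column with a union. If pressure remains abnormally high, isolate the blocked tubing, needle seat or filter.
2. Make fresh buffer in a clean bottle, replace its inlet filter and purge the line.
3. Disconnect the MS and reverse the column if the manufacturer permits. At half flow, wash to waste with 20 column volumes each of 5% acetonitrile in water, 50% acetonitrile, pure acetonitrile and isopropanol. Slow down further for viscous isopropanol.
4. Return through 50% acetonitrile, restore the flow direction, remake the fittings, equilibrate and inject standards. Pressure near 200 bar with cytidine tailing below about 1.5 is good enough.

If only cytidine still tails, check buffer pH, since it becomes partly protonated below about pH 5, then suspect exposed silanols. If all peaks tail or split, or pressure stays high, replace the column.

For the next one, fit a matching guard and a 0.2 µm inline filter. Remove enzymes with rinsed 10 kDa spin filters, checking recovery of hydrophobic nucleosides once. Replace buffer every two or three days without topping up, and store the column in salt-free aqueous acetonitrile. Log starting pressure and change the guard when it rises 15%.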